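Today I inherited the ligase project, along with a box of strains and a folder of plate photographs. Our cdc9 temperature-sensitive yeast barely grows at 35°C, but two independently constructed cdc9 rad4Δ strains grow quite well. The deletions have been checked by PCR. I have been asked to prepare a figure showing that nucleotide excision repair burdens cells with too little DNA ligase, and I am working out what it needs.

The claim assumes that these doubles have too little ligase, and nobody has looked. I was tempted to build a third isolate, but it would face the same pressures as the others. Defective ligation is mutagenic, and any cell that stabilizes its ligase could take over the culture, perhaps even in the cool incubator.

So the blot comes first. I will revive the two photographed isolates, the cdc9 parent and wild type, grow them at 25°C, and give them three hours at 35°C. I will probe for Cdc9 and a loading control, checking that the parent's band really has faded.

If the doubles keep their ligase, my caption will say that growth coincides with restored Cdc9, with no claim about excision repair. I could not call that a suppressor yet. I would need to backcross, put RAD4 back and sequence cdc9.

If ligase stays low, I will still need rescue to follow rad4Δ in fresh tetrads and vanish with RAD4 restored. I will also delete RAD2, avoiding RAD1 and RAD10 because they act in recombination too.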